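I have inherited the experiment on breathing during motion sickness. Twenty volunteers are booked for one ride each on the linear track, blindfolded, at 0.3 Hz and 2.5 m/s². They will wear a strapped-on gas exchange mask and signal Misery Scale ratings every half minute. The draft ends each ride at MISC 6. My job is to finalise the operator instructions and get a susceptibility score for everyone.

My first question is whether I can accept someone vomiting. Inside a mask they could inhale it, so I cannot.

That rules out the draft. Six looks comfortably short of retching at 9, but these numbers are only ranks. Someone can creep up to mild nausea and then cover the rest in seconds.

What would keeping it mean? At this intensity nearly everyone would get to 6 within an hour. With a single-ride planning risk of 6–25%, twenty people gives one to five retching or vomiting, and I would need consent and cleaning arrangements for five.

I could stop at the first 5 or higher, but avoidance outweighs data here, so I will use 4 or higher. Neither is proven to prevent vomiting. I still need a quick-release mask, someone ready to remove it, and honest consent wording. Volunteers must signal changes immediately, since everything could happen between two prompts.

Operators will get no discretion to extend a ride that looks stable. The usual models with fast and slow pathways always flatten out, so they cannot warn of a sudden surge. I will fit MISC = a·t^b against time for each rider. If b exceeds 1, symptoms are accelerating and those forecasts are especially poor. A lower b clears nobody.

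Can I still score susceptibility? Probably, since final MISC divided by ride time summarises steady climbs, and model fits reaching 3 carry useful information. I will not rely on fits ending at 2.

Finally, I will pilot this, record through recovery, and tally events by person and by ride, lowering the cutoff if necessary. Even twelve clean pilot volunteers would permit a risk of about 3/12. My planning figures have a narrow basis and apply best to susceptible young men, so I will keep counting throughout.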